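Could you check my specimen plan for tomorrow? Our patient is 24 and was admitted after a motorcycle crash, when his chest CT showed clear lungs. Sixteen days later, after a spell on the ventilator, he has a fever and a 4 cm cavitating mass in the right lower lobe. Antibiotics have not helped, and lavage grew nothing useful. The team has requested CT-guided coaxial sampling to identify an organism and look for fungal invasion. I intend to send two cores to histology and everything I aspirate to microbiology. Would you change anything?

Your allocation is right. The time to change it is when a lesion could be cancer. Cores sometimes miss tumor that suction picks up, so in those patients part of the aspirate belongs in formalin for a cell block. Your patient's lungs were clear sixteen days ago, and a 4 cm cavity arising that quickly is an acute process. There is no realistic tumor for a cell block to find, and fixing fluid would kill organisms you need to grow.

Take the two cores, place them in 10% formalin, and request bacterial and fungal stains. Histology can show tissue invasion and may reveal organisms that fail to grow after treatment. Then remove the gun, connect a 10 mL syringe to the introducer, and aspirate before you withdraw.

Send the whole aspirate promptly, sterile and unfixed, for aerobic, anaerobic and fungal culture. Add mycobacterial culture and tuberculosis PCR if his history makes that plausible. Tell the laboratory which antibiotics he has received, and watch him afterward for pneumothorax and bleeding. A negative culture will not exclude infection.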